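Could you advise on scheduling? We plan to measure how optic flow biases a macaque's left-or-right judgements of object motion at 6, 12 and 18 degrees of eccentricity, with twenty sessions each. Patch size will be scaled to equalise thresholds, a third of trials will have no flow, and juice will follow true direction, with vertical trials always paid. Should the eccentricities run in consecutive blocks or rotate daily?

Poorer peripheral sensitivity would be most people's concern, but your size scaling covers that. What affects the calendar is that you're spending months measuring a bias while paying for answers that lack it. Any subject that learns from reward will tend to offset a tendency that loses reward, so the measurement comes to depend on its date.

Your monkey's flow-induced errors will fall mostly on one side of vertical. Free juice at vertical doesn't remove them, so answering against the illusion still pays. With blocks, the last eccentricity would look falsely weak. Rotation would spread the loss across all three, leaving every value too small.

Rotate daily, but change the rewards before the first flow session. Fit a perceptual shift for each flow direction, zero for no flow, together with a single decision bias. Start each day's reward boundaries at the prior means of the shifts, initially borrowed from other animals. Once every condition has appeared, move them to the posterior means after each trial, excluding the decision bias. Between sessions, regress the shifts on eccentricity to set the next priors, keeping them wide enough to cover day-to-day variation.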